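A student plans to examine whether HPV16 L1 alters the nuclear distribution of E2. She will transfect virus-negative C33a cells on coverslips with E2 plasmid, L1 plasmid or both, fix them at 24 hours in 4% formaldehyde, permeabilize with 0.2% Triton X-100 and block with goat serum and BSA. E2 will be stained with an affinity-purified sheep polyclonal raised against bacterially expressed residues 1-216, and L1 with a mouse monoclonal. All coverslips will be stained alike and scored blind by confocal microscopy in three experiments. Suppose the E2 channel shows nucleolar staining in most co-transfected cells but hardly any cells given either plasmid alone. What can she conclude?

Let's follow E2 from plasmid to image. It is made in the cytoplasm, imported into the nucleus, fixed where it sits and then found by the sheep antibody. Some may be degraded or lost along the way, and dense nucleoli can be hard for antibodies to enter. But processing is identical throughout, and poor access would tend to hide nucleolar signal. We need something that creates it only when both plasmids are present.

Could the signal really be L1, through antibody cross-reaction or bleed-through? Then cells given L1 alone should show it too, and they hardly do. E2 would have to change L1's abundance or location dramatically to rescue that explanation, which is unlikely and easily checked in the L1 channel. An anti-sheep secondary can also recognise goat IgG from the block, so donkey serum would be a better choice. However, any resulting background would affect every coverslip and cannot explain this pattern.

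Next, which form of E2 are we seeing? The antibody recognises the N-terminal region, so it would detect an N-terminal fragment as well as the whole protein. L1 would have to generate a substantial amount of a fragment that also collects in nucleoli, and nothing here suggests that. Likewise, L1 could raise E2 levels, but simply brightening the whole nucleus would not make nucleoli stand out from the nucleoplasm. We can see that distinction in the images she already plans to take.

She can reasonably conclude that co-expressing L1 changes E2's nuclear distribution, causing some E2 to accumulate in nucleoli in these C33a cells at 24 hours. The single-plasmid controls support that reading. Whether L1 binds E2 directly, and whether this happens at the levels found in natural infection, are separate questions.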